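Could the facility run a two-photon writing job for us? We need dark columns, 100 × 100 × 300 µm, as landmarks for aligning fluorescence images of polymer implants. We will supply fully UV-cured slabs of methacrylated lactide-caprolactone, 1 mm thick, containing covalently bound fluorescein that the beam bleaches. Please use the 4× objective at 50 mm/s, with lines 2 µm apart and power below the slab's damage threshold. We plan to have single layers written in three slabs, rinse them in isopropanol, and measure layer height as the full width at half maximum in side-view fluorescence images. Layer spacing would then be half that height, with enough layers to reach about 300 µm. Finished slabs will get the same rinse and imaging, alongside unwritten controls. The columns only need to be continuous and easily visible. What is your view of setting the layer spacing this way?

A 4× objective has a low numerical aperture, so I expect each pass to bleach a layer much taller than the lines are wide. Its height will depend on power, speed and how far bleaching saturates, which makes measuring it in your own material more useful than calculating it from the optics.

My first question is whether that measured layer represents what will remain in a finished column. If we were polymerising liquid resin, weakly exposed edges could wash away from a single layer yet survive where layers overlapped, and the calibration could mislead. Here the slab is already fully cured, and the mark is simply destroyed fluorescence. The fluorescein is bound to the network, so intact dye should neither diffuse back into the dark region nor leave in the isopropanol. The rinse could swell the polymer a little or alter its brightness, but test layers and finished columns get the same treatment, and the unwritten controls will show the background you are judging them against.

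Then I think about stacking. At half the full width at half maximum, neighbouring layers overlap generously, and the point midway between them receives substantial exposure from both. Repeated exposure should only deepen the bleaching, which helps a landmark. It could also extend the dark region somewhat at each end, but you only need about 300 µm, and a 1 mm slab leaves room. With power below the damage threshold and time to cool between layers, I see little reason to expect burning.

The side view could overstate the height through optical blur, and refraction can make focal travel inside the polymer differ from stage travel. Those would matter for a precisely dimensioned part. Your spacing, however, leaves roughly a twofold margin before the layers merely meet at their half maxima, and I would expect modest errors to produce slight banding at worst. Imaging the finished slabs will directly show whether they are continuous and visible.

I am confident this is a sensible way to set the spacing for your purpose, and I would run the job as you have described it.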